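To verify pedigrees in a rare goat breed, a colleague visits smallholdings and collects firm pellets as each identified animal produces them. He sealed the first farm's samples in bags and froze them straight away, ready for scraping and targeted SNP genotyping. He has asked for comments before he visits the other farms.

Scraping frozen pellets risks losing more than half the panel, however fresh they were. Washing off the surface cells before freezing should recover far more loci. At the pen, he should shake each pellet, intact, in the kit's starting volume of lysis buffer, since immersion alone achieves little. He should then discard the pellet, freeze the liquid promptly at −20°C and extract from it within a month. Support comes from koalas, so he should first compare missing calls after washing and scraping pellets from a few goats.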